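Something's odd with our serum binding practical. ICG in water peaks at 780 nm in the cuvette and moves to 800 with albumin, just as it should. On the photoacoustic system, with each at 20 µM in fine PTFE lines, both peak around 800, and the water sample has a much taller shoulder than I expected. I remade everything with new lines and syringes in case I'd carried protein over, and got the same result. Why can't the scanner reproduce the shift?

The likeliest explanation is that ICG is sticking to the PTFE. In water it adsorbs to the wall and probably aggregates there, which can shift its peak to the red much as albumin does and raise the shoulder. Fine lines have a lot of wall for their volume, and new ones would behave identically.

To check, view the cross-section beside 100 mM copper sulfate in an identical line. An ICG ring beside a filled copper disc indicates wall binding. If both are rings, suspect detector bandwidth or reconstruction. Then leave the water sample in a line for your usual time, scan it, flush with water and rescan. A remaining signal near 800 nm, absent from an unused water-filled line, points to bound dye.

Try thin-walled glass capillaries, or a wider line filled just before scanning. Neither is a sure fix, so look for a filled cross-section and agreement with the cuvette spectrum. Avoid detergent or albumin blocking, since both shift ICG themselves.

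If there's no sign of dye on the wall, try 5 µM and half the pulse energy. ICG already forms some dimers at 20 µM, and strong pulses can saturate or bleach the monomer, exaggerating the shoulder. Also use 2 to 5 nm steps and compare India ink and nickel sulfate scans with their cuvette spectra, because coarse sampling or poor energy correction can hide a 20 nm shift.

Should the practical come round before it's fixed, demonstrate the shift in cuvettes and let the students investigate the discrepancy with the flush test.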